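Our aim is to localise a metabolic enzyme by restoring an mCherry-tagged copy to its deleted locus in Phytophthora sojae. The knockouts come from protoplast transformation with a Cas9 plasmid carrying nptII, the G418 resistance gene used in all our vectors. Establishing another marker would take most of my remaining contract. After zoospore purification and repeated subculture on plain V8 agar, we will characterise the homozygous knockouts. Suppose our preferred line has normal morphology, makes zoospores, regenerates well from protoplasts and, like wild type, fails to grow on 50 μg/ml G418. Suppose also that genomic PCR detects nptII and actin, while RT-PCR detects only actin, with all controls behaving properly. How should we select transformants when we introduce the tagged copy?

Your line appears to retain nptII DNA without expressing it. Actin amplification argues against failed RNA preparation, and the drug sensitivity agrees with the missing transcript. The remaining copy could be silenced, or it could be a fragment without a working promoter. Either way, resistance requires the enzyme, so a positive genomic PCR does not itself rule out G418.

Unlike wild type, though, your line might reactivate that copy during protoplasting and regeneration, giving resistant colonies that never received new DNA. A mycelial growth test could miss such rare events. They would mainly add screening work, since those colonies would lack the tagged allele when you genotype them, and would defeat selection only if they greatly outnumbered true transformants.

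The opposite risk is that whatever silenced the old copy also silences the new one. Homology-dependent silencing occurs in Phytophthora and could leave you with few colonies. However, your results do not show that silencing would spread to another copy, as a truncation or an inactive insertion site would look the same. You also need the incoming plasmid to express only long enough for selection and editing. Once the tagged gene is in place, it no longer depends on nptII. That possibility does not justify spending your contract on another marker.

The deletion itself could have made the line too weak to transform, but normal morphology, zoospore production and good protoplast regeneration largely dispose of that worry.

Select with G418 again at 50 μg/ml, using your existing nptII vectors, and identify correct replacements by the usual junction PCR and sequencing. I think this is likely to work, although efficiency may be lower. In the first attempt, carry knockout protoplasts without DNA through regeneration and selection to measure reactivation, and transform wild type alongside with the same marker plasmid, so that you can distinguish a problem in your line from a failed transformation.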